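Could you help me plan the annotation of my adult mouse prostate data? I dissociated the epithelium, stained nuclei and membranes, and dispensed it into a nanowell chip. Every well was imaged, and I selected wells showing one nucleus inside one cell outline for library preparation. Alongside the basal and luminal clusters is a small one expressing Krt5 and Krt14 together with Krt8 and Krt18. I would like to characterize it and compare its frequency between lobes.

A barcode reports all the RNA in its compartment, however many cells supplied it. This matters when epithelial suspensions are captured unseen, because neighbors that never separated can produce far more doublets than loading predicts. A mixed cluster from such a run needs testing against a synthetic blend of its parents.

You selected wells by their images, though, and an attached pair would have shown two nuclei and two outlines. That cause is absent from your libraries, so use the standard workflow.

1. Apply your normal filters for library size, mitochondrial reads, and background RNA.
2. Normalize, score cell cycle, and cluster, keeping the small population in the data.
3. Find genes that differ between it and the basal and luminal clusters, and give it a descriptive name.
4. Calculate its share of each lobe in each mouse, and compare lobes with animals as the replicates.

You have no reason to raise the assumed doublet rate or discard these cells. Report them as co-expressing basal and luminal keratins, leaving claims about their descendants to lineage tracing.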